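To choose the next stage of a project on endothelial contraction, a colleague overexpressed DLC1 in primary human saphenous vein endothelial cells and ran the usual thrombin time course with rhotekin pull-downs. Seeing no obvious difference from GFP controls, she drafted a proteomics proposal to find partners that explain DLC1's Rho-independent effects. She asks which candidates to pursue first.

First test basal Rho activation by imaging the relocation sensor dT-2xrGBD with total internal reflection fluorescence microscopy. The proposal assumes Rho independence, but DLC1 can block this pool without reducing whole-cell RhoA-GTP.

Record cells expressing GFP, DLC1 or catalytically dead DLC1 before and after thrombin. Divide background-subtracted footprint intensity at about 2 minutes by the same cell's prestimulus mean, in at least three independent experiments. If recruitment disappears only with wild-type DLC1, it is inhibiting Rho after all, and the proposal's premise needs revising before any candidates are ranked.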